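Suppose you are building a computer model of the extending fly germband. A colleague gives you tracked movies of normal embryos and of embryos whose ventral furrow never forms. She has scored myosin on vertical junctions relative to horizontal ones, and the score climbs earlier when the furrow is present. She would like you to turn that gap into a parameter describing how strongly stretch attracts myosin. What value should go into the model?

The furrow pulls along the very axis she scores. It can swing bright junctions towards vertical, so your parameter could mistake turning for recruitment. Instead, fit each cell's junction intensities against angle as m + a·cos2θ + b·sin2θ. Take A = √(a² + b²) before averaging, because rotation leaves this amplitude unchanged. Constrain your parameter with the differences in A and dA/dt, including their uncertainty across embryos, and treat alignment as a separate model output. Laboratories disagree on how much turning explains, so check whether her gap survives in A.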